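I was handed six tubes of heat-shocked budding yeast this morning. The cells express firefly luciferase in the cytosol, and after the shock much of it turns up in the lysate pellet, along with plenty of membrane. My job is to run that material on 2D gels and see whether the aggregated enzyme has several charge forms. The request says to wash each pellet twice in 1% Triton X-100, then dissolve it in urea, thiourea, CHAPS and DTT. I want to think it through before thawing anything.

Could the wash cost me my target? It could if this were a disulfide-linked aggregate anchored in a membrane. Triton can enlarge those until focusing buffer no longer dissolves them, probably because their exposed transmembrane segments stick together. But cytosolic luciferase has no such segment. The membranes in this pellet are contaminants, and removing them is what the detergent is for. I will do both Triton washes as requested, drain well, dissolve in the reducing buffer at room temperature and clarify before loading the strips.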